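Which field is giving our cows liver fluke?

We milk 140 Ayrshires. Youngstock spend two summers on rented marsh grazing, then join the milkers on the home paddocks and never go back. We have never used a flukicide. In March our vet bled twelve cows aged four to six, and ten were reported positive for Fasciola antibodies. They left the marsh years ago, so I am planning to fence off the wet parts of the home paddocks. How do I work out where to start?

First establish that the home paddocks transmit fluke at all. Untreated cattle lose most flukes within two years, but a few survivors can apparently keep many cows seropositive for years. The marsh could explain all ten positives.

Ask for the numerical ELISA results (S/P%). Before turnout, also bleed second-season heifers and first-lactation cows, and get coproantigen tests or egg counts on the cows. Plot everything against age. Low to moderate antibodies that decline with age, with few or no eggs, suggest leftover marsh infection. Consistently high antibodies in old cows, strong coproantigen results and several egg shedders suggest reinfection. A faecal positive alone shows live flukes without dating them.

Then follow seronegative animals on the home paddocks, repeating serology at housing and testing faeces in winter or spring. Seroconversion implicates those paddocks provided you can exclude dry-cow grazing and other exposures. If they stay negative, concentrate control on the youngstock and recheck after an unusually wet year.

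The evidence for persistence comes from few herds, so let that follow-up decide your fencing.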